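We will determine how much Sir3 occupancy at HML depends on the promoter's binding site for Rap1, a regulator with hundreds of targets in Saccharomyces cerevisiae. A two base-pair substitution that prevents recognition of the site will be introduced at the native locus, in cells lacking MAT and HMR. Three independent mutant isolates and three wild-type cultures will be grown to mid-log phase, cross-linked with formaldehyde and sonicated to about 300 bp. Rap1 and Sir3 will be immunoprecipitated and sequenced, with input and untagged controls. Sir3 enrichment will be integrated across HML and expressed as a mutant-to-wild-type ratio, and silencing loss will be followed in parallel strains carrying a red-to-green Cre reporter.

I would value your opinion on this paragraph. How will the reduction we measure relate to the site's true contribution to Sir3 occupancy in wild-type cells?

Let's draw HML with a silencer at each end and the Rap1 site in the promoter between them. We change two bases there and leave the protein alone. Could that disturb Rap1's other targets? We free a molecule or so from a pool of thousands, which is far too little to matter. The Rap1 tracks should confirm this, with the promoter peak lost and the others intact.

Next we remember that this site also activates α1 and α2. Removing it takes away both a Sir recruitment point and transcription that could oppose Sir binding, so the two effects might offset each other. For that to hide much, transcription would have to be displacing appreciable Sir3 in wild type. But wild-type HML is silent in nearly every cell, so we have very little occupancy to regain that way.

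The same dual role matters more for the reporter. If Cre is driven by the α2 promoter, the mutant will make less Cre whenever silencing lapses, and some lapses will go unrecorded. We can gauge that by comparing Cre RNA from both promoters in a Sir-deficient background. It does not affect the ChIP measurement.

So the background-subtracted reduction should be a fair estimate of the site's net contribution to Sir3 occupancy, including any cooperation with the silencers. We should expect a partial loss, greatest near the promoter, so we should show the profile alongside the integrated ratio. Any increase in colour switching is best treated as a lower bound on the loss of silencing stability.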